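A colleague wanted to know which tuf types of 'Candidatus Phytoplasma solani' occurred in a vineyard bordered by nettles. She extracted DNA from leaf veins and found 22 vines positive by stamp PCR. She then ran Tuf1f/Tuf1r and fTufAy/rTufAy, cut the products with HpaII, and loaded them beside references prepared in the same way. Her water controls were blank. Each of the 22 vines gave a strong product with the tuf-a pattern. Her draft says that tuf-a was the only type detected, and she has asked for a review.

A hurried report from this assay can misstate type frequencies in two ways: it can omit infections that never amplified, and it can count tuf-d as tuf-b. The first error arises when stamp-positive extracts give faint or missing tuf bands, as nearly half may do in beet taproots. Those extracts should be rerun with fusAF1/tufBR1 and then fusAF2/tufBR1. The second arises when a tuf-b pattern from HpaII is accepted without a separate TaiI digest or sequencing.

Neither applies here, because all 22 positive vines gave a clear tuf-a result. No infection dropped out between detection and typing, which leaves a second primer system with nothing to recover. There is also no tuf-b group in which tuf-d could be hiding, and HpaII is sufficient to recognise tuf-a.

Her conclusion stands without further bench work. She should report tuf-a in 22 of 22 stamp-positive vines, name the primers and enzyme, and show the gel with its reference lanes.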